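A cell biologist would naturally assume that a YAP mutant unable to bind its partner TEAD tests only TEAD's role in gene regulation. But the S94A mutant also associates less well with another partner, SRF, and responses lost for that reason get attributed to TEAD.

Membrane researchers face something similar with ATG2A, which bridges membranes and carries lipids across. Its "transfer-deficient" mutants can be poor bridges as well, leaving the reason for their failure unclear. A mutant's label records its designer's intention and may omit other losses.

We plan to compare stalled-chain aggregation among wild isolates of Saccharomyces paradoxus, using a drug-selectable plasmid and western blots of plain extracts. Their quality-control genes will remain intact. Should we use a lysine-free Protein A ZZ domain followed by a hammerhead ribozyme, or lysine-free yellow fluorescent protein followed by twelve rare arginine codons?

"Lysine-free" is another such label, promising escape from ubiquitylation while saying nothing about collateral damage. Carrier abundance is our equivalent of SRF binding or membrane bridging. If it falls, every isolate might appear free of aggregates.

In S. cerevisiae, lysine-free GFP accumulates poorly, possibly because it misfolds. At rare arginine codons it gains alanine-threonine tails, but plain extracts show no aggregates. Its yellow relative is therefore suspect. Choose ZZ, which tolerates lysine removal, and verify it in this species.

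1. Keep ZZ with the ribozyme, since only the combination is known to give conspicuous aggregates.
2. Check that stop-codon controls with and without lysines give similar bands.
3. Clear lysates at about 1,000 g for five minutes and blot the stack too.
4. Confirm a slow aggregate smear in one isolate before comparing the rest.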